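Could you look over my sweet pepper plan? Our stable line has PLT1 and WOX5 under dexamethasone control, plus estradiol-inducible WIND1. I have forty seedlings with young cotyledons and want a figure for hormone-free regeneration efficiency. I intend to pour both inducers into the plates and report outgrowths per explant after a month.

A one-month count could report high efficiency for cultures that never yield a plant. In tomato, dexamethasone throughout the medium produces crowds of structures that remain globular. Pepper may share that risk, and it can regenerate when induced locally, so begin there.

Form beads from 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. Give them over an hour in liquid Murashige and Skoog medium at pH 5.8 with vitamins, 20 g/l sucrose and 0.5 g/l MES. I would then load them for two hours, which is a guess, in that medium with 10 µM dexamethasone and 1 µM estradiol. Keep the estradiol, since success in pepper involves WIND1 co-induction. Rest one bead on top of each cotyledon, using plates without hormones or inducers.

Watch for embryos at two to four weeks, and transfer cotyledonary ones to plain medium. Allow about eleven weeks for rooted plants.

There is no established conversion rate. Run solvent-only beads and a few of your proposed plates alongside, and report cotyledonary embryos and rooted plants per explant.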